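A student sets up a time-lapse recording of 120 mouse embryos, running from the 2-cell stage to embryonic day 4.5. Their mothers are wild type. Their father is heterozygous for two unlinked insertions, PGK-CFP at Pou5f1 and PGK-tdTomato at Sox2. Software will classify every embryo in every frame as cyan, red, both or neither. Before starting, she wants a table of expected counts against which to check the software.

Question 1. When should she expect each colour?

She should expect cyan from around the 8-cell stage and red only in blastocysts. A PGK reporter's onset can follow strong zygotic transcription of its host gene, so each locus needs its own prediction. Treating PGK as always active predicts red too soon, while treating it as silent until blastocysts overlooks cyan morulae.

Question 2. What counts belong in the table?

Let C and R be the visible fractions, each equal to 0.5 times the fraction of carriers detectable. Cyan only is C(1 − R), red only is R(1 − C), both is C × R, and neither is (1 − C)(1 − R). At the 2-cell stage, essentially all 120 should be dark. Morulae should be about 60 cyan and 60 dark. Late blastocysts should approach 30 per class.

Question 3. Would a mismatch prove that the software is faulty?

No. Carriers can be dim near onset, and the timing evidence is qualitative, with fluorophore brightness and maturation possibly contributing. She should include known noncarriers and genotype the recorded embryos to measure detection at each stage.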